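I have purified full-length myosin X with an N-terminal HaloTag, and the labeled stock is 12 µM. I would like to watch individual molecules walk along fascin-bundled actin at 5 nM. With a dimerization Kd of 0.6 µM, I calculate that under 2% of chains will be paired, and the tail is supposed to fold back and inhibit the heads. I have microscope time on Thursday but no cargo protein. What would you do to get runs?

Use the protein you have. Your stock is about 85% dimeric, and your 2% applies only after the dilution equilibrates. Kd cannot tell you how long that takes, and an uninhibited minority is enough without cargo.

Have the chamber ready, dilute straight from 12 µM to 5 nM, and load at once. Make another dilution for each chamber. Film for a few minutes at 5–10 frames per second with 1 mM ATP. The dimer lifetime is unknown, so follow run frequency over time in unbleached fields and compare it with a dilution left standing.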